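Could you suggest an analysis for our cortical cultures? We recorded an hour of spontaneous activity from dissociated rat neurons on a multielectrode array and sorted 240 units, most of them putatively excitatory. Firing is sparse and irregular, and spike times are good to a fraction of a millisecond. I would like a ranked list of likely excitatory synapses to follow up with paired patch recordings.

The usual approach ranks pairs by lagged mutual information, but that also rewards a spike that predicts silence. Even among excitatory cells, many leading pairs can be anticorrelated and mostly unconnected. Transfer entropy has the same weakness.

Binarize the trains, trying 5–10 ms bins first. Tabulate each source bin against the target's next bin, counting both active (n11), neither (n00), source only (n10) and target only (n01). Multiply the information by the sign of n11·n00 − n10·n01. Plot unsigned scores against correlation, report the tail's negative fraction, and keep only positive pairs. If negatives crowd the tail, this can multiply your yield severalfold at fixed precision.

Your timing is precise, so if delays vary, scan lags in roughly 1 ms bins before discarding anything. Take the sign at each cross-correlation peak, since real synapses can look negative elsewhere. This combination is untested, so check it on simulated cultures.

For a smaller gain, power-transform the scores to minimize skewness, regress on source mean outgoing times target mean incoming score, excluding that pair, and patch the largest residuals first.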